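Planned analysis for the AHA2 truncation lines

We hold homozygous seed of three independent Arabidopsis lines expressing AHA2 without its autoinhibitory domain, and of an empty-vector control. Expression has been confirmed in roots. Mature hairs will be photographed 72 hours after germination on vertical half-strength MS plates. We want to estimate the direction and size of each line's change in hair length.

Each genotype will be sown concurrently on medium with 0.5 g/L MES and medium with 10 mM MES (1.95 g/L anhydrous), both at pH 5.7 and matched for potassium. The customary lower dose lets activated roots acidify the agar until their hairs stop growing early. Used alone, it could give our estimate the wrong sign.

We will trace about 300 hairs per genotype on each medium, average within seedlings, and fit length ~ genotype + buffer + genotype × buffer, with plate as a random effect. The interaction is the primary test. Each line's difference from the control will be reported separately for each medium, since pooling could cancel opposing effects.

A negative difference that reaches zero or turns positive at 10 mM will be read as evidence of medium acidification. Controls grown from pH 5.7 down to 5.0 will show how much shortening acidity alone produces.

No optimal MES concentration is known, so we will check pH near the roots. Longer hairs would not by themselves establish wall loosening.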